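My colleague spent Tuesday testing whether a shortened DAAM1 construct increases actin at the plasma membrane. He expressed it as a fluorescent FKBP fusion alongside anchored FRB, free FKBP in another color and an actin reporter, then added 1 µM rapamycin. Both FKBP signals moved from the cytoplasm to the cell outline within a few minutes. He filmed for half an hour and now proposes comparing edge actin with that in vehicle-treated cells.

The fusion reached the membrane as promptly as free FKBP, so actin is not holding it back. Retention matters when free FKBP moves but the fusion stays behind, as can happen with full-length DAAM1. That calls for a latrunculin A pulse to release the protein, followed by washout in rapamycin. Here, such a pulse would needlessly dismantle the network he wants to measure. His comparison should go ahead. He should track mean edge actin divided by mean cytoplasmic actin in both groups, checking that the edge signal itself rises.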